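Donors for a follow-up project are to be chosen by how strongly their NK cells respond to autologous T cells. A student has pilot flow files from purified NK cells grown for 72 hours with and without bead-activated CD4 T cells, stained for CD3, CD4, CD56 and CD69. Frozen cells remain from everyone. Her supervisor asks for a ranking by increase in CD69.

**Most people would first rank donors using CD3−CD4−CD56+ events. What is wrong with that?**

Co-cultured NK cells can acquire CD3 and appear CD4-dim. The CD3 cutoff alone may discard very few in one donor and over a third in another, probably including responders, which could reorder the ranking.

**Would CD56 alone solve it?**

No, because some T cells also carry CD56.

**What gives a sounder ranking?**

She should thaw more cells and dye-label the purified NK cells before combining them with T cells. She can then rank the CD69 increase among all live, labelled singlets, retaining CD3-positive and CD4-dim cells.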